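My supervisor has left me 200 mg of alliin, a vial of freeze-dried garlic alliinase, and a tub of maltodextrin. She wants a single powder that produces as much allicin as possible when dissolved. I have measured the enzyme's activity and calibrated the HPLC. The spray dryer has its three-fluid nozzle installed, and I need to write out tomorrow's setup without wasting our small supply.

Most people would begin by tucking the enzyme into the core, away from the hot air. I would expect that to waste over a fifth of my attainable allicin. Alliinase copes well with mild drying in this carrier, whereas alliin consumed in the dryer is gone for good. The likely, though unproven, explanation is that alliin migrates inward and finds working enzyme in the last region to dry.

So I will label the inner line for alliin and the outer line for alliinase. Both get 3% maltodextrin at 2.5 mL/min. I will load alliin at 1% of carrier mass and enzyme at roughly a tenth of that, allowing for its activity. The inlet will be 120 °C, with the outlet capped at 50 °C.

I must reserve enough to dry each ingredient alone for a matched blend. After an hour in water, my powder should equal that control. If it does not, fresh enzyme will restore an enzyme shortage but will do nothing for lost substrate. The remaining powder goes straight into sealed vials over desiccant.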